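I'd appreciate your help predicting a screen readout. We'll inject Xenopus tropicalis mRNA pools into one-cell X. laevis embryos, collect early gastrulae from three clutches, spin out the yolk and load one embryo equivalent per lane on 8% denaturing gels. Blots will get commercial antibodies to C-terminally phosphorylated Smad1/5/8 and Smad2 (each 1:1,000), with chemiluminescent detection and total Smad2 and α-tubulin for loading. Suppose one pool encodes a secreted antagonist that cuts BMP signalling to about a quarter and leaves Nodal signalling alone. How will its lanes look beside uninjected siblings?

That pool's lanes should show a much weaker phospho-Smad1/5/8 band, at roughly 55–60 kDa, in all three clutches. It will be around a quarter of the sibling intensity if your exposure is in the linear range. Phospho-Smad2, total Smad2 and α-tubulin should look essentially unchanged.

Both pathways are active by early gastrulation. BMP receptors phosphorylate the C-terminus of Smad1/5/8, while Nodal receptors phosphorylate Smad2. An antagonist translated from the one-cell stage has hours to accumulate and spread, so its effect will be visible in whole-embryo lysate.

Off-target antibody binding would hide the drop only if it gave a strong signal at the same size. That is unlikely here, because the phosphorylated tails are highly conserved between frogs and mammals, the antibodies are selected for the phosphorylated form, and you are removing yolk, the main source of background. The gel separates most other stray bands.

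Normalise to tubulin and compare within each clutch, since baseline signal varies. The pool should score as a clear, BMP-selective hit.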